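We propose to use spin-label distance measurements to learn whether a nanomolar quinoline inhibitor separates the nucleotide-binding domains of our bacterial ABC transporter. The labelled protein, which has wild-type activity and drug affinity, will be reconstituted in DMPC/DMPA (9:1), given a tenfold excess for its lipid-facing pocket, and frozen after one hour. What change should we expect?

Review. Most readers would ask whether labelling harms the protein, but its normal activity and affinity answer that. My concern is that the reagent must work its way into packed material. When it cannot, much of the target goes untreated and the effect is underestimated. Dense cellulose granules, for example, give low glucose yields in routine acid digestion, probably because their interiors are reached too slowly.

Your packed material is the bilayer. I expect little change in distance, which you might misread as inhibition without domain movement. Although DMPC/DMPA keeps this transporter active, substantial inhibition there takes around a 300-fold excess, some 30 times the requirement in POPE/POPG. Weak penetration may explain this, but that is unproven.

Please add ATPase titrations in your mixture and native-like POPE/POPG (4:1), from equimolar to at least 300-fold, at matched lipid-to-protein ratios. Prefer switching lipids to heavy dosing, which could disrupt the membrane. Then measure distances at the verified dose, against a new inhibitor-free sample in the same lipids.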